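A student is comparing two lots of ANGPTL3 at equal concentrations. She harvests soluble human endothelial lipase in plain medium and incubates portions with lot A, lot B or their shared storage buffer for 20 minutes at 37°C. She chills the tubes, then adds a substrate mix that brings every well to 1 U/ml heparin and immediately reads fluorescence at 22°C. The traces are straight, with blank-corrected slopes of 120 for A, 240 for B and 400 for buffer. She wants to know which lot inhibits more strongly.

Question 1. Most people would begin by dividing each lot's slope by the buffer slope. What does that give?

Answer. Inhibition is 1 − (slope with ANGPTL3 / slope with buffer). For lot A, this is 1 − 120/400, or 70%. For lot B, it is 1 − 240/400, or 40%. The buffer sample is the appropriate denominator because it underwent the same 20 minutes of spontaneous activity loss as the others.

Question 2. When can heparin make such a comparison misleading, and does it do so here?

Answer. Trouble arises when the soluble enzyme spends time warm in the presence of heparin. At 1 U/ml and 37°C, its half-life can fall by something like two fifths, although that estimate rests on limited evidence and is best checked with a time course. The same dose prevents ANGPTL3 from acting. A sample incubated with heparin therefore needs its own equally aged, heparin-containing control, or accelerated decay will be counted as inhibition.

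Here, heparin arrives with the substrate, after the warm incubation has ended. It was not there to speed decay or block ANGPTL3 during those 20 minutes, and it cannot undo inhibition that has already happened. Every well receives the same amount, and the straight traces indicate steady activity during the reading. Her ordinary calculation stands.

Question 3. How should she finish the comparison?

Answer. She should repeat the same procedure with independent enzyme preparations. Each time, she splits one cold stock among buffer and the two lots, warms all tubes for an equal time, chills them and reads them together. She then fits the linear slopes, subtracts the no-enzyme blank and calculates inhibition against that preparation's buffer sample. Finally, she reports the mean and spread for each lot. No additional baseline or decay correction is needed. On her present numbers, lot A inhibits more strongly at this concentration.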